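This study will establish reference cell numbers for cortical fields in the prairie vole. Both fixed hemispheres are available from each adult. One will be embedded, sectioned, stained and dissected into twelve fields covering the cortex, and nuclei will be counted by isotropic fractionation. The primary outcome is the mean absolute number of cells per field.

Raw sums will not serve as totals, because sectioning and microdissection can lose roughly a quarter of the nuclei unnoticed, even without washing. We will homogenize each contralateral cortex whole, matching anatomical limits and white matter, and compute F = intact count / sum of fields. Assuming symmetry and proportional loss, each vole's counts will be multiplied by its own F before averaging. Raw counts and factors will accompany the results. The provisional mouse factor of about 1.4 will guide expectations only, as recovery in voles may differ.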